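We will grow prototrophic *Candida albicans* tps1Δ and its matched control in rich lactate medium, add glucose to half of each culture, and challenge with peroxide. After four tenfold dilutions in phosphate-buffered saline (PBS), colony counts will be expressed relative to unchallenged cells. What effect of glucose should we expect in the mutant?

Review: Live cells change surroundings just before scoring, and such handling can add a stress of its own. Merely replating bone precursor cells, for example, activates a stress signal in untreated controls. Here dilution is the extra stress, and glucose or peroxide could alter tolerance of it. Apparent protection could therefore err either way, perhaps making trehalose seem unnecessary.

This mutant loses viability in PBS within 20 minutes, apparently from hypoosmotic shock, and normalization need not cancel the loss. Dilute both strains in 1 M sorbitol, verify recovery against growth medium under each treatment, and plate promptly. Lower the mutant's peroxide dose until both gains and losses are measurable. With prototrophic strains and these changes together, expect glucose to protect the control but not the mutant.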